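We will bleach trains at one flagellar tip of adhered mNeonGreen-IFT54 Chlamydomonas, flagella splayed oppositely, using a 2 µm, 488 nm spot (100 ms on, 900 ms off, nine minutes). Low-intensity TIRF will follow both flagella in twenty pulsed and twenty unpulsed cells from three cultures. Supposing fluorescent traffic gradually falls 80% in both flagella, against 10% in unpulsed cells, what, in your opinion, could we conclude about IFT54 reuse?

Your readout counts IFT54 molecules whose tag still fluoresces, so dimming could reflect bleached protein returning to service, direct bleaching elsewhere, or fewer trains. If IFT54 were used once and replaced from a large reserve, trains would leave the pulsed tip dark, but bright ones would keep entering both flagella.

Could illumination alone explain the loss? Imaging costs only about 10%, as your unpulsed cells show. They don't test stray light from the 54 seconds of pulses, but the spot sits roughly 10 µm from the cell body and 20 µm from the other tip. Scatter would have to bleach most of the supply from there, which is unlikely with a focused 2 µm spot. Local damage could stall transport, but it poorly explains a matching gradual decline in the opposite flagellum. Normal speeds among the remaining visible trains would argue further against it.

I would conclude that IFT54 is reused through a limited pool shared by both flagella. Traffic retains about 22% of the control signal, suggesting that roughly three-quarters of the IFT54 circulating at nine minutes has already visited the bleached tip. This doesn't establish whether mixing occurs near the basal bodies or through the wider cytoplasm, or whether trains stay intact between trips.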